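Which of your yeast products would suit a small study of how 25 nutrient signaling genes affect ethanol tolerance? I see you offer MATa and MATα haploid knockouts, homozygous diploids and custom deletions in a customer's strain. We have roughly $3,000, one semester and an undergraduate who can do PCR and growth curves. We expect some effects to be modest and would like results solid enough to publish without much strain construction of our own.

I'd choose the homozygous diploids, since they mask recessive stray mutations carried by only one parent, which could otherwise pass for modest effects.

1. Order all 25 plus the matched parent, confirming price and availability first. Essential genes, such as TOR2, won't be included.
2. Verify each deletion by PCR.
3. Run growth curves in sealed plates at 0, 6 and 8% ethanol, with at least four biological replicates, normalizing to growth without ethanol.
4. Reserve about half the budget to confirm your best three to five hits with independent custom deletions or plasmid complementation.

If diploids cost too much, screen MATa and retest hits in MATα. Custom deletions throughout make sense only if you need a particular background, and 25 would probably exceed your budget.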